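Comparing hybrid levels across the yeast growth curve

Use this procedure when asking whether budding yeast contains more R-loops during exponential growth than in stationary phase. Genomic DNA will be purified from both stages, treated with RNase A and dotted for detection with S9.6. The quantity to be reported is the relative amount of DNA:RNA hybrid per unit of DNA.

1. Give every sample RNase III, because S9.6 also recognizes double-stranded RNA. Such RNA inflates E. coli dot blots and distorts yeast mapping, so do not presume that yeast blots escape it.
2. Run each digest in duplicate, with RNase HI added to one tube, to identify the hybrid contribution.
3. Clean up the DNA and load equal amounts on one membrane, so that intensities are comparable.
4. Subtract each double-digest spot from its partner, since signal resisting both enzymes cannot be credited to hybrids. Compare the growth stages by these differences.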